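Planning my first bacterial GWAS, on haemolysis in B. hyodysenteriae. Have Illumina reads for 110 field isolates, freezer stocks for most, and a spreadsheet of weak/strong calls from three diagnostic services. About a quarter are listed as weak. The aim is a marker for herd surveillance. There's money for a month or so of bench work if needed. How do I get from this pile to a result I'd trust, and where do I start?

Start by retesting haemolysis yourself, because the three services may score it differently.

- Check the reads for quality, mixtures and species, since weak isolates may be other Brachyspira, then build a tree. If weak isolates form one clade, GWAS will struggle to separate cause from ancestry.
- Meanwhile, revive the stocks and score them blind, twice, on one blood agar batch with strong and weak controls.
- Test weak isolates' supernatants on sheep erythrocytes, starting with any outside the main weak clade. Harvest at OD600 0.25 and 0.55 (working values), since an isolate may be strong only in denser culture, and mislabelling it could hide a marker. Call weak only those clearly below a density-matched strong control at both.
- Run pyseer on confirmed phenotypes, testing SNPs, genes and unitigs with a mixed model, and thin out duplicates from the same herd. With about 27 weak isolates, expect to detect only large effects.
- Favour hits that recur across lineages, and inspect known haemolysin genes and their promoters.
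- Validate a PCR for your best marker on isolates from independent herds before using it for surveillance.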